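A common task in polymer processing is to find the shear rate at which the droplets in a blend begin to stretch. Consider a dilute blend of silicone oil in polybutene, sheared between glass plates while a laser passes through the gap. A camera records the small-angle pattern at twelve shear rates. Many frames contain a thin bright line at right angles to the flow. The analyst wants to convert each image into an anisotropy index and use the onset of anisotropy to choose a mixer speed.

An anisotropy index counts all directional light, whatever its source. The plates and optics can cast a thin line across the flow direction, even with crossed polarizers, so an index taken from raw frames may suggest stretching at too low a speed.

First image the empty cell at several rotations of the lower plate, keeping the beam position, polarizers, exposure, and gain unchanged. Each rotation puts different glass in the beam, which is why one clean image cannot clear the instrument. If a line appears, clean the optics or find a clear position and measure again.

Cover any persistent artifact with sectors sized from these blanks, identical at every shear rate, and treat those pixels as missing. Then compute intensity against azimuth in one fixed ring outside the beam stop. If the mask hides the signal needed for the index, report the onset as unresolved.

Stretched droplets also produce real streaks. Retain those that are absent from every blank, survive cleaning and reloading, and follow shear reproducibly. How often instruments cause streaks is unknown, so test your own.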